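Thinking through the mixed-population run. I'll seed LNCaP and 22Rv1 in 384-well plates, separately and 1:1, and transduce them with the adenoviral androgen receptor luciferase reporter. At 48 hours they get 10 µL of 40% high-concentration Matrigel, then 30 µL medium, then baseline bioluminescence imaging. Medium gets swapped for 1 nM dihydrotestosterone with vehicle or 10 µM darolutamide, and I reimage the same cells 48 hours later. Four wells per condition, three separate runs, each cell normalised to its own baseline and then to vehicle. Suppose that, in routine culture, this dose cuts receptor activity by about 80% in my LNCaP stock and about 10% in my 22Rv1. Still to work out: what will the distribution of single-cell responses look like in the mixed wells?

If I got a misleading distribution with tidy controls, where would it have arisen? The gel could withhold darolutamide, but it is mostly water and only a millimetre or two deep, so equilibration should take hours out of the 48 available. Retained liquid dilutes the drug modestly, along with the competing dihydrotestosterone. Matrix could shift signalling, but vehicle wells share it, and erasing an 80% versus 10% difference would take a large effect that my single-line wells would expose.

Normalisation is less visible. If dihydrotestosterone raises LNCaP above baseline more than 22Rv1, a pooled vehicle value will shift the peaks and bring them closer. Merging them needs roughly a 4.5-fold difference in induction. That seems unlikely from ordinary serum-containing medium, though possible after steroid starvation, and my single-line vehicle wells will measure it.

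So I expect two broad, partly overlapping populations, with LNCaP near 0.2 of vehicle and 22Rv1 near 0.9, resembling the single-line distributions superimposed. Their sizes need not be equal, because transduction, growth and detectability differ between the lines. The mean, roughly 0.55 with equal representation, would describe relatively few cells.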